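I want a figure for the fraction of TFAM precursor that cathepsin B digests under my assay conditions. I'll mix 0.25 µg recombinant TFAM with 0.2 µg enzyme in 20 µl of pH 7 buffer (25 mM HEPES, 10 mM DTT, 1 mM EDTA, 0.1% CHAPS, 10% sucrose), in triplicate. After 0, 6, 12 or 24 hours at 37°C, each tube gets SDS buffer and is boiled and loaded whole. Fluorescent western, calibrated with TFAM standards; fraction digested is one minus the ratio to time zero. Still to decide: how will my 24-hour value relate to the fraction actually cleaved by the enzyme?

Let's list the ways the full-length band could fade without cathepsin B cutting it. We have only 250 ng of TFAM, so sticking to the tube or aggregating over a warm day is a fair worry. But CHAPS limits adsorption, sucrose helps stability, and DTT suppresses disulfide cross-linking. More importantly, we add SDS to the same tube, boil it and load everything. Protein that has unfolded, precipitated or stuck to the wall should largely return to the lane, and evaporation does not change the amount loaded.

To vanish by itself, then, TFAM would essentially have to break. Peptide bonds hydrolyse negligibly in a day at pH 7 and 37°C, and EDTA suppresses both metal-catalysed damage and metalloproteases. A dirty preparation could contribute another protease, but nothing here suggests one, and it would have to compete with roughly equimolar cathepsin B. We would roughly expect background loss of a few percent, which matters only if digestion is itself very slight.

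We should also ask about the enzyme, because cathepsin B loses activity at neutral pH. The curve may well flatten early. That changes how much gets cleaved, but our measurement still reports that amount correctly, so we simply avoid reading a plateau as resistant TFAM or fitting a constant rate through it.

So our 24-hour value should be a good estimate of the fraction cleaved under these conditions, within the precision of the calibrated western. We should quench time zero immediately and quantify only the full-length band, taking cleavage to mean a cut that removes protein from that band. A 24-hour tube without enzyme is a cheap confirmation, but we should expect it to look like time zero and require little or no correction.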